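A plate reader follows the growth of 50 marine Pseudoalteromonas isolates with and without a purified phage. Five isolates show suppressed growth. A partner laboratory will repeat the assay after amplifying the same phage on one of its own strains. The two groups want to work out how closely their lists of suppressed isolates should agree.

Phage DNA carries both a sequence and the chemical marks acquired in its last host. To multiply in a well, the phage must attach and then survive the cell's defences. Roughly, successful initial infections equal particles added × attachment probability × survival probability.

Methylation can change survival against restriction, so that last term depends on the producer as well as the test isolate. If many isolates share a barrier, changing producer can push them across the suppression threshold together. Without a receptor, attachment stays at zero and nothing changes.

Ordinary sequencing misses the marks, CsCl leaves them intact, and matching restriction-modification annotations do not measure their deposition. None therefore guarantees agreement. Spot coverage can move from about 10% to 70%, so five positives forecast the partner's count poorly. The size in liquid is uncertain, and methylation remains a suspected explanation.

It follows that stocks from both producers should be run together, at equal titre, in triplicate. Compare the lists by dividing twice their shared members by their summed lengths. If they diverge, repurify and sequence both, swap producers to test reversibility, and confirm replication by dilution plating.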